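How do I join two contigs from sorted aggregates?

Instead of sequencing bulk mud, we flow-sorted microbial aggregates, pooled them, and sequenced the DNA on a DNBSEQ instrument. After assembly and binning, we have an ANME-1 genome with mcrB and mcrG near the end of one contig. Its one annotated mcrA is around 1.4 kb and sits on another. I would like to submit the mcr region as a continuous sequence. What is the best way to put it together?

The natural first move is to scaffold both contigs against a reference operon, but that could fuse different loci. Certain ANME-1 have a full mcrA (about 1.7 kb) following mcrBG and a very similar, shorter one elsewhere. Sorting cannot remove a repeat within a genome. Your assembly may have stopped inside the full copy, leaving a scrap that annotation ignored.

The most useful test is to cut out all the nucleotides after mcrG and compare them with complete ANME-1 McrA by six-frame translated search. For a tiny remnant, use nucleotide alignment. Then examine the annotated mcrA. An internal position between XerC/XerD-type tyrosine integrases, sometimes with COG4090 genes nearby, suggests the truncated extra copy.

If you find that context and a remnant, keep the contigs separate and annotate two probable loci. If your mcrA instead runs off its contig and supplies just the part that the remnant lacks, one split gene is plausible. With almost nothing after mcrG, you cannot decide the count.

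The two-copy layout has only limited support from MAGs. Consult the assembly graph and spanning reads, and use long reads or PCR to confirm any join.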